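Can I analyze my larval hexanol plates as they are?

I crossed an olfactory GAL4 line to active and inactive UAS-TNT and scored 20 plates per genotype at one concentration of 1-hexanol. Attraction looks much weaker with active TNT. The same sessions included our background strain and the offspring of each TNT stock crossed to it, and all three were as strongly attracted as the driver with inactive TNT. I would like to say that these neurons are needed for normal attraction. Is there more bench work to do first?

Keep your concentration and analyze the plates you have. A new dose is needed when the active TNT stock depresses attraction without a driver, which can masquerade as silencing. Your active stock crossed to the background strain responded normally in the same sessions, so that problem is absent here.

Fit the usual ANOVA with driver presence and TNT form as factors. If post-hoc tests put the silenced group below both driver with inactive TNT and active TNT alone, report that normal attraction to this concentration of hexanol requires the neurons.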